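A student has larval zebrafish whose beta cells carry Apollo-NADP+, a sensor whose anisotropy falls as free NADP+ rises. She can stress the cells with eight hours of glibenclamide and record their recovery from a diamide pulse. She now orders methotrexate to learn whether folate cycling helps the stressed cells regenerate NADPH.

1. When should she add methotrexate?

She should add it for only the last of the eight hours, preserving the time needed for adaptation.

2. Why not give both drugs throughout?

Prolonged methotrexate erases the effect, possibly by inhibiting NAD kinase and preventing NADP+ pool expansion. That explanation needs direct pool measurements.

3. What should she measure?

She should subtract baseline anisotropy from the freely fitted recovery plateau and compare with vehicle. Late methotrexate lowers the plateau without detectably changing the time to half of each fish's own recovery.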